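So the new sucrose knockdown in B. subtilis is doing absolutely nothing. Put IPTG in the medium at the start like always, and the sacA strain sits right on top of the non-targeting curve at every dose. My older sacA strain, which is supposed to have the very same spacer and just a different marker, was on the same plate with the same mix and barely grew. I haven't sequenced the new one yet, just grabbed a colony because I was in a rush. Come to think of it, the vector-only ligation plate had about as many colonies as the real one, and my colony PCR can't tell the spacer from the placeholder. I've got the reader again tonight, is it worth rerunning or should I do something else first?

Check the construct before rerunning that colony, because it most likely still carries the placeholder. Similar colony counts on the vector-only plate point to uncut or religated backbone, and your older strain shows that the IPTG, medium and assay work.

- Send the guide region from this strain and four to six other candidates for Sanger sequencing. A purified PCR product will do. Include the older strain to confirm that the spacers really match.
- For an answer today, repeat the colony PCR using the forward spacer oligo as one primer and a downstream vector primer as the other. Use empty vector as the negative control and the old strain as the positive, if it shares that primer site.
- If none are positive, redigest the vector for longer with fresh enzyme and gel purify it. If you dephosphorylate it, phosphorylate the oligos. Pick colonies once the real ligation clearly beats the control.

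If the spacer and its promoter are correct, check that dCas9 is present and intact, since integrating the new construct could have displaced it if they share a locus. The fallback is to move the verified guide into the older strain's dCas9 parent.

Use the reader tonight only if you have other B. subtilis transformants to screen, with and without IPTG, alongside both controls. If the marker doesn't matter for this experiment, collect your data with the older strain.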